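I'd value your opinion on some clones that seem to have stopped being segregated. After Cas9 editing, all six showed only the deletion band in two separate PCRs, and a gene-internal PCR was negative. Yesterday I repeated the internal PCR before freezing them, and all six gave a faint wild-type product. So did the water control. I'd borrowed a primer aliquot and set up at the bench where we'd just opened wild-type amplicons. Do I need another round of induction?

No, I wouldn't induce again. The band in your water control points to contamination, most likely from the wild-type amplicons or the borrowed primers, so yesterday's run can't tell you anything about segregation. Your earlier results still stand.

Freeze the clones now, and repeat the internal PCR with fresh primer dilutions, water, master mix and lysates, using filter tips and clean pipettes away from that bench. Keep the original cycle number, include two water controls, and add the wild-type positive control last. Wipe the contaminated bench with 10% bleach, then water, since ethanol won't destroy DNA.

If the blanks and clones are negative and the wild type amplifies, you're done. Only a clone that stays positive alongside clean blanks needs restreaking and another induction.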